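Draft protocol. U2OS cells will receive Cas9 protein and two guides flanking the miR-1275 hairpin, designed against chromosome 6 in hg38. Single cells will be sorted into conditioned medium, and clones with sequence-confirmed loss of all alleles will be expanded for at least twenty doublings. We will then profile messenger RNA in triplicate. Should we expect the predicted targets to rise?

Comments. Leftover microRNA from before editing might seem a risk, but twenty doublings will dilute it about a millionfold. The weaker link is the assumption that a brief sequence comes only from where a partial genome map puts it. Unmapped regions can carry the same letters, and any output from them continues after the mapped copy is cut out.

For this protocol, those regions are the ribosomal repeats, mostly absent from hg38. If they maintain the microRNA, its targets will rise little or not at all, and true targets will be struck off your list.

The repeats do make a transcript containing miR-1275, so the annotated gene may be only one source. They have not been proved to supply the mature form, and removing the annotated gene can eliminate the RT-qPCR signal in MCF-7 cells. With labs' findings divided, settle it in U2OS:

1. Query a telomere-to-telomere assembly with the mature sequence, leaving off the hairpin flanks, and record each match as a candidate.
2. Assay mature miR-1275 in every clone, in parental cells and in a synthetic RNA pool lacking it.
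3. Subtract that blank and express each clone as a fraction of the parent.
4. Profile clones as nulls only if the RNA has disappeared.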